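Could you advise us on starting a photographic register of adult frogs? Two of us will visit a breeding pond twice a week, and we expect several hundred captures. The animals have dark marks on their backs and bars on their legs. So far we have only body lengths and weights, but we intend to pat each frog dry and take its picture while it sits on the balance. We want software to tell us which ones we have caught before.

Photograph each frog under shallow, clean water while your colleague gently draws its hind legs back by the ankles. Drying and shading leave shadows from muscles and skin bumps, which software confuses with markings. Water largely removes these along with the shine, and the hold displays the same leg bars every time.

Give the frog a separate rinse, then dip it briefly, back upwards, in a plain container of amphibian-safe water. Never twist or fully straighten the legs, and keep fingers off their markings. Block direct light, switch off the flash and shoot perpendicular to the back through a still surface. Renew the water when bubbles or dirt appear. Select the whole body and legs for matching, with all pictures oriented alike.

If you are alone or a frog is fragile, let it float freely and inspect at least ten candidates, since roughly one true match in five may miss first place.

The evidence is limited to indoor, within-season work on one population, so check where verified recaptures rank in your own register.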